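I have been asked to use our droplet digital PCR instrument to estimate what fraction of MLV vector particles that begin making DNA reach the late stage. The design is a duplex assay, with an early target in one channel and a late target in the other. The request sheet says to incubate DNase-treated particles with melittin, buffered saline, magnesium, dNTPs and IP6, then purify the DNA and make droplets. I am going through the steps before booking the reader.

A quick run would give a very low completion estimate and wrongly blame the particles. Droplets can only count what the incubation made, and this incubation lacks the millimolar ribonucleotides that permeabilized MLV needs to make long DNA efficiently. Absolute counting cannot repair that.

I will amend the sheet to include 6.7 mM neutralized ATP, with MgCl₂ at 3.3 mM, IP6 at 40 µM and melittin at 6.25 µg/mL. If we are out of ATP, an equal concentration of CTP will do. I cannot borrow GTP or UTP for the job, or simply use tenfold more IP6. Those would leave me with well-preserved cores that still underperform.

After 10 hours at 37 °C, I will clean up the DNA and obtain Poisson-corrected concentrations for both targets. I will subtract the no-dNTP background and divide late by early, allowing for any target that occurs twice in finished DNA. Since this dependence is known from only one MLV buffer, paired wells without ATP will show me how much it matters in ours.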